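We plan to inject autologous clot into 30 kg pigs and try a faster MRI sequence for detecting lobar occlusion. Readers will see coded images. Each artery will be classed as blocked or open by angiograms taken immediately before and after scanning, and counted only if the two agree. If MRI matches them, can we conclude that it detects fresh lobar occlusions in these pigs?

Reader bias is the obvious concern, but your coding deals with it.

I also looked at your use of a plug that the body can clear. Such material misleads whenever an argument assumes that what went in is still there. That is why clot disappoints in chronic pulmonary hypertension models, where 15 cm silk strands, flushed in singly, can keep large arteries blocked for weeks.

Your argument makes no such assumption, because the paired angiograms establish what is present during the scan. Some clot may well dissolve, but an artery that has already cleared counts as open, and one that clears during imaging is excluded. Neither is wrongly scored as a miss.

So yes, agreement would support your conclusion. Use the clot and score the arteries as planned.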